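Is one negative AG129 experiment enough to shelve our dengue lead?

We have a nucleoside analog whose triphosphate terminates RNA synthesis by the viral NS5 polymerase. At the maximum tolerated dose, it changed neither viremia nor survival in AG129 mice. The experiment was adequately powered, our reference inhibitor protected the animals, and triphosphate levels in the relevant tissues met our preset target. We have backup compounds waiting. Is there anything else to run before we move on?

You can shelve it on these data.

There is a situation in which an AG129 failure deserves a second look. These mice have no receptors for type I or type II interferon, so a compound that works by changing host cell behavior can fail because it needs that signaling. For such a compound, you would compare activity in macrophages from AG129 and wild-type mice before making the call.

Yours, however, terminates chains made by the viral polymerase. That is direct antiviral action, and it does not require an interferon receptor. The cell does have to phosphorylate the analog, but you have already measured the active form in tissue. I would not delay the decision for a comparison between strains.

Write it up in the ordinary way. Give the difference in log viremia with a confidence interval, the log-rank comparison of survival, the tissue exposure and the reference inhibitor's performance. State that the lead lacked efficacy at its maximum tolerated dose, and put your effort into the backups.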